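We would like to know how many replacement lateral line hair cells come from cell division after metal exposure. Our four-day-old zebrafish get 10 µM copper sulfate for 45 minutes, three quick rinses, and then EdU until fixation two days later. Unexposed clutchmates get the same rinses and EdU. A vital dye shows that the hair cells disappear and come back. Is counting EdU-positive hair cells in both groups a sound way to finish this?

Yes, keep the EdU in the recovery period. That timing becomes risky when the injury lasts around a day, because precursors may finish DNA synthesis before they ever meet the label. Your copper treatment ends after 45 minutes, whereas the main wave of proliferation comes roughly 12 to 21 hours after acute damage. EdU will be present for it.

Stain for EdU and a hair cell marker, score double-positive cells in matching neuromasts, and average within each fish. The excess over unexposed clutchmates estimates the hair cells produced by division in response to injury.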